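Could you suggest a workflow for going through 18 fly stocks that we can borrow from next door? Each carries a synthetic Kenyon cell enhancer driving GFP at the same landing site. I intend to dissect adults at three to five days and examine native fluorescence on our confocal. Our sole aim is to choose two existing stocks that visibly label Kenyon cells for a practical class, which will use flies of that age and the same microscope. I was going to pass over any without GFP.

Your plan is fine. Dark lines need more attention when someone wants to declare their enhancers inactive. With synthetic Kenyon cell enhancers, GFP-negative lines can also lack the marker Dachshund, so that conclusion requires a co-stain showing normal target cells. You, however, only want stocks in which students can see labelled cells. A dark stock fails that requirement under any explanation, and investigating it would not change your choice.

1. Raise all 18 stocks under the conditions you will use for the class, and collect adults at three to five days.

2. Dissect several brains from each stock, including both sexes if the students will use both. Prepare and mount them just as the class will, keeping them protected from light.

3. Choose confocal settings that show a bright brain without saturating it, and hold those settings constant. A brain from a fly without GFP is a useful guide to autofluorescence.

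4. Image through the full depth of the mushroom bodies. Look for labelled cell bodies around the calyx, with processes running through the peduncle into the lobes. That anatomy tells you that the signal is in the cells you want to teach.

5. Pass over stocks without visible labelling. Rank the others by brightness, consistency between brains and how little signal they show in surrounding tissue. Favour stocks that also breed well enough to supply a class.

6. Run the best candidates through the complete student protocol once, to make sure the signal survives the handling and time involved.

In your records, describe the rejected stocks as having no visible Kenyon cell GFP under class conditions, which is exactly what you will have measured. You need no Dachshund staining, outcrosses or new transformants for this job. Select on GFP alone and expand the two clearest stocks.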